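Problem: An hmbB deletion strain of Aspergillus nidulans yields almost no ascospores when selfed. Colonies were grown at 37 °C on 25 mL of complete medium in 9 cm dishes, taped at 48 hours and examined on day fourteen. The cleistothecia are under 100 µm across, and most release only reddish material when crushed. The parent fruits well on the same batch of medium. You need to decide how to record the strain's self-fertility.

Repeat the selfing on 40–45 mL of agar per dish, with the lids on but never sealed. Removing the tape at your usual depth is not enough, and tighter sealing will not help. The mutant apparently needs an intermediate air supply, and missing it can cut spore yield several hundredfold. The parent fruits either way.

Keep the plates dark at 37 °C, avoid airtight boxes, and watch for drying. Leave room around each colony, because the few normal-sized cleistothecia arise at its perimeter. Tally these separately from the small ones, then clean, measure and crush at least ten, one at a time. Count spores microscopically, ignoring red granules.

Sample separate dishes after two, four and six weeks. Yield rises about tenfold per fortnight, while viability slips from around one percent to essentially none. Four weeks is a workable compromise. Spread at least 100,000 spores and calculate percentage viability as 100 × colonies / spores spread.

Support for this remedy is limited, so confirm it against taped and ordinary unsealed dishes. Record volume, closure, age and sampling position with your score.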